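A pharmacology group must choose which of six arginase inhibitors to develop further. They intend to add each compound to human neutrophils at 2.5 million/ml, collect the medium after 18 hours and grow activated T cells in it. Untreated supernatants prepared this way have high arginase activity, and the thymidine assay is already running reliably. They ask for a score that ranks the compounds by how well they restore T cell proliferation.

Model proliferation relative to control as R = S × F, where S is stimulation and F is the fraction permitted by the remaining arginine. Neutrophils raise S within minutes, but F falls substantially only after roughly two to three days of conditioning. Complete inhibition therefore gains S × (1 − F). At 18 hours F is near one, so untreated supernatant already stimulates and even excellent compounds score nothing. Condition for 72 hours with compounds present throughout. Since this timing is approximate, confirm that vehicle supernatant suppresses, then rank by R(compound) − R(vehicle), checking compound-only controls.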